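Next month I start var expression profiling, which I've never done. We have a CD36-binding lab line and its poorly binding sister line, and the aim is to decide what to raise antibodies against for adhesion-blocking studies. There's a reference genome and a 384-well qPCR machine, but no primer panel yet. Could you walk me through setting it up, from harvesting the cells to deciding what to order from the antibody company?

Begin by panning the binder on CD36 two or three times and confirming the binding difference, since var expression drifts. Synchronise both lines with sorbitol and harvest rings 10 to 16 hours after invasion, in three independent cycles. Lyse about 200 µl of packed cells at 5% parasitaemia in at least ten volumes of TRIzol. Treat the RNA with DNase and reverse transcribe with random hexamers, including no-RT controls.

Order primers now. Published panels exist for 3D7 and IT4. Otherwise, design a unique 100 to 200 bp exon 1 amplicon per var, and check on diluted genomic DNA for single melt peaks and 90 to 110% efficiency. Run 10 µl SYBR reactions in triplicate, normalised to seryl-tRNA synthetase and aldolase. For a one-off comparison, RNA-seq is often easier.

Look for a transcript that dominates the binder and is low, though not necessarily absent, in its sister. If several do, clone and retest. Should two stay abundant in fresh clones, test both for CD36 binding before choosing, since selection may occasionally carry along a passenger on the same cells. Most PfEMP1s bind CD36, so also check that the poor binder hasn't simply lost its knobs, using gelatin flotation and kahrp PCR.

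Order antibodies against the candidate's whole CIDRα domain (classes α2 to α6 bind CD36), made in HEK293 or insect cells, once you've shown that it binds CD36. Avoid peptides, which rarely elicit blocking antibodies. Ask for two rabbits, preimmune bleeds and azide-free IgG, and confirm live-cell staining before attempting blocking.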